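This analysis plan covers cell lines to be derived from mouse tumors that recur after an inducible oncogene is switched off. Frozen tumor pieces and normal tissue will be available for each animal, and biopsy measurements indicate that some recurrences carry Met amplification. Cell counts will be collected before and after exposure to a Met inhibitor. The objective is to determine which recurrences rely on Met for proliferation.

The conventional design derives and treats cells in serum, EGF and insulin, which may leave amplified cells short of Met's ligand, hepatocyte growth factor (HGF). If controls barely divide, an effective inhibitor looks inactive.

**Derivation.** Digests will receive 250 ng/mL HGF from first plating, without inducer. A smaller portion will be grown without HGF. Met qPCR, normalized to a reference gene and normal tissue, will compare early passages with the tumor to detect overgrowth or amplicon loss. After banking, we will find the lowest HGF dose preserving growth and amplification.

**Primary analysis.** Every line, including a non-amplified control, will spend three days in vehicle, HGF, 500 nM crizotinib, or both agents. We will compare doublings, log2(final count/starting count), between drug and vehicle at matched HGF levels. Resistance will never be assigned when the matched control did not grow.

**Interpretation.** Growth and phospho-Met that rise with HGF and fall with crizotinib will indicate ligand dependence, although derivation in HGF may favor that trait. Evidence is sparse and inconsistent across laboratories, so each line must be checked.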